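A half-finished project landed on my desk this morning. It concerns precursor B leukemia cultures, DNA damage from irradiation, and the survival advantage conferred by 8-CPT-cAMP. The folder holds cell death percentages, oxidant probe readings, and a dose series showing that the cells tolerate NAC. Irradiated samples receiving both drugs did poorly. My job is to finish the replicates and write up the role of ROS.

More replicates could just reproduce an artifact. Tolerance of NAC alone tells me little, because N-acetylcysteine plus this analog is itself strongly apoptotic in these leukemias. Nor can the probe readings vouch for the result: ascorbate also removes ROS, yet lacks that lethality. I have no evidence that less NAC would be safe, so I am rebuilding around ascorbate.

First I need four unirradiated cultures, receiving vehicle, ascorbate, analog or both. Clear excess death with both would disqualify the scavenger.

If they pass, I'll repeat those groups with and without radiation, using each drug at 100 μM. Ascorbate goes in an hour ahead of the analog, which goes in 45 minutes ahead of exposure. I must see treatment-induced ROS suppressed two hours afterward.

At 24 hours, I'll divide each irradiated viability by its unirradiated partner and subtract from one. The analog's reduction of that value is its protection. I will write that ROS are required only if ascorbate weakens this protection and another compatible scavenger does likewise.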